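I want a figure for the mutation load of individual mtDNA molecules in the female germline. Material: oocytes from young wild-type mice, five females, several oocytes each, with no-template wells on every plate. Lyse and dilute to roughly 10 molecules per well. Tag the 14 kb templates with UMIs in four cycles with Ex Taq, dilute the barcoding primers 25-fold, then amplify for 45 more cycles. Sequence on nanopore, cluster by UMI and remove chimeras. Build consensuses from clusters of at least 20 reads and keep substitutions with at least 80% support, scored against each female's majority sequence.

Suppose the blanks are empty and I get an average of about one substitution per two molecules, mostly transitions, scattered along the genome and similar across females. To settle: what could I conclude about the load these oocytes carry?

One substitution per two 14 kb molecules is about 3.6 × 10⁻⁵ per base, so I need to know whether my method's error floor lies well below that. Consensus building removes most random nanopore errors and late PCR errors, because these affect only a minority of a cluster. Empty blanks argue against contamination, but cannot reveal copying errors.

The difficulty is that the UMI labels a copy made by Ex Taq. Any error made in producing that tagged founder is inherited by all its descendants and passes my 80% threshold, however many reads I collect. With four tagging cycles, some founders are copies of copies and carry several rounds of errors.

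At a rough Ex Taq error rate of one to a few per 100,000 bases per copying, two rounds over 14 kb give roughly 0.3 to 1 substitution per founder. That could explain my entire signal. Taq errors are also mostly transitions, scattered along the template and similar between animals, so the pattern cannot distinguish them from real mitochondrial mutations.

I could therefore conclude only that the load is at most about 0.5 substitutions per molecule over this region, and it may be far lower. To measure it, I would run clonal DNA of the same sequence through the whole procedure to establish the floor, and tag with a much more accurate polymerase. I would also require each variant to appear in independently tagged copies of the original molecule, ideally from both strands, or use duplex sequencing to obtain the average load.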